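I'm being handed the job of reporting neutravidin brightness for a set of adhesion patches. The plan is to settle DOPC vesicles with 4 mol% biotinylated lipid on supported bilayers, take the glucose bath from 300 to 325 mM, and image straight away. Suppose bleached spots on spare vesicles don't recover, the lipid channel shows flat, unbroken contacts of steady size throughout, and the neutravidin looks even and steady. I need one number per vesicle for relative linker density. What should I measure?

The usual approach is to take the mean intensity inside the patch outline, and its weakness is that one mean hides any pattern within the patch. That would matter if an osmotic shock opened blisters. They push biotin-neutravidin linkers aside, even ones that show no recovery after bleaching, and I would be averaging empty holes together with enriched contact.

My step, though, is only 25 mM, where I'd expect almost no fracturing, and the lipid channel shows a continuous contact the whole time. With no blisters, there are no holes to average over. The even neutravidin image means just what it appears to mean, and a single mean describes it well.

So I'll outline each patch in the lipid channel, transfer that outline to the neutravidin channel, and take the mean after subtracting background. I'll use the same illumination and detector settings for all the vesicles, as I would for any intensity comparison. Then I'll report those means as the relative linker densities.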